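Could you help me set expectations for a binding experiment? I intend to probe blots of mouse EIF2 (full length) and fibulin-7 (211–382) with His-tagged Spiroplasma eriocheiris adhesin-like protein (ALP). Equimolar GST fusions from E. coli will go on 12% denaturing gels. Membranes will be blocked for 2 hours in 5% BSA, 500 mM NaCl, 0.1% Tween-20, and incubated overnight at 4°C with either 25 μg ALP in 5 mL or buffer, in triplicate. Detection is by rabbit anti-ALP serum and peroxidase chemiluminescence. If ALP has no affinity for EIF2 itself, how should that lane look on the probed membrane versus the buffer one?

A far-western detects a blotted protein indirectly. The protein partly refolds on the membrane, captures ALP from solution, and the antiserum reports where that ALP has stayed through the washes. The buffer membrane shows whatever the antibodies recognise without ALP, so only signal beyond that counts as binding.

If ALP has no affinity for EIF2, that lane should look the same on both membranes, with no ALP-dependent band at the size of the fusion, which is your EIF2 polypeptide plus about 26 kDa for GST. Most likely it will be blank or nearly so. Rabbit serum often contains antibodies to E. coli proteins, so you may see faint bands from co-purifying contaminants, but these will appear with and without ALP.

The lane does also contain GST, and ALP binding to the tag would give a band at exactly the fusion's position. That would require ALP to have an appreciable affinity for GST, and nothing here suggests that it does. Your probe is at only 5 μg/mL, while the BSA block, 500 mM salt and Tween all work against casual sticking. The two fusions also carry the same tag in equimolar amounts, so tag binding should light up both lanes. I would not expect it, and a blank EIF2 lane beside a positive fibulin-7 lane would itself be good evidence that GST is not responsible.

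Image the probed and buffer membranes together at the same exposure, and use a Ponceau stain before blocking to confirm that both fusions transferred. Across the three replicates, expect the EIF2 lane to stay at background. If fibulin-7 (211–382) binds in this format, it should give a band at roughly 45 kDa on the ALP-probed membrane only.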